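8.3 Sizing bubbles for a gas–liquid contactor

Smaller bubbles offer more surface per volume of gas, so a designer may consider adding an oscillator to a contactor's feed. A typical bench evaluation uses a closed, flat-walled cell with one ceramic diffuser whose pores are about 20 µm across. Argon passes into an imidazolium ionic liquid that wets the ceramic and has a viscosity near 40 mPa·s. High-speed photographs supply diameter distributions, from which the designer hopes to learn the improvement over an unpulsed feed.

Complete every steady-flow measurement before the diffuser experiences any oscillation. Once pulsed in such a liquid, it can produce steady bubbles between a quarter and almost a half smaller than before. The likely cause is liquid entering and narrowing the pores during flow reversal. This state may persist for half an hour, or until the ceramic is dried. Randomizing the modes, or warming up with the oscillator, therefore moves the control toward the treatment and can conceal half the diameter difference or more.

Assemble the cell with a clean, dry diffuser and adjust the optics under steady flow. Shut the cell off from the line while tuning the oscillator. When bubble size is stable, photograph the baseline across a period about as long as the oscillatory measurements will take. Next, start oscillation, restore the same mean flow at the outlet, await a stable size and take all the oscillatory photographs.

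Time permitting, resume steady flow and sample for considerably longer than 30 minutes, noting the elapsed time. These samples form a third condition and belong in neither the baseline nor a drift correction.

With number-mean diameters S before, O during and P after oscillation, the reduction is 1 − O/S and the carryover is 1 − P/S. Extend the baseline trend forward and verify that S − O is clearly larger than the drift. Superimpose the histograms as well, because carryover often resembles a mixture of the other two distributions. A plateau does not establish recovery. Both mean and distribution must return to within baseline scatter.

An independent repeat requires draining, cleaning and drying the cell and diffuser, then reproducing the initial baseline. Photographs from one filling are repeated measurements of one run.

These expectations rest on a single sealed apparatus, and sealing may magnify them. If you can refill, run steady flow alone for the full duration to test the effect of time. Viscosity by itself does not predict carryover. Although less is expected in watery liquids, demonstrate that it is negligible before interleaving modes.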